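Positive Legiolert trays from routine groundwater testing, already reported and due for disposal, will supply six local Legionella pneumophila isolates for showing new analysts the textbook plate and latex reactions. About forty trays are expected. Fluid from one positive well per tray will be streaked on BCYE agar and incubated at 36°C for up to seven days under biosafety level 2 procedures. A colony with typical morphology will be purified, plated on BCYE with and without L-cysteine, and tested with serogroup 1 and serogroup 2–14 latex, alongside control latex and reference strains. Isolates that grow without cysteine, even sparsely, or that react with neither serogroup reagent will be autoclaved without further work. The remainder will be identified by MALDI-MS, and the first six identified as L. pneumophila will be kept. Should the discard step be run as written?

The discard rule can lose genuine L. pneumophila. The two latex reagents do not cover every strain of the species, and some environmental isolates agglutinate weakly. In a prevalence survey or an evaluation of Legiolert specificity, discarding those isolates unidentified would bias the result. Here the results have already been reported, and the aim is to find six strains that show textbook reactions. An isolate that fails to agglutinate is unsuitable for that purpose whatever its identity.

Sparse growth without cysteine is similarly ambiguous. Nutrients carried over from the tray fluid or from BCYE with a heavy inoculum can support a little growth of a true Legionella. Purification leaves the tray fluid well behind, and any carryover from agar would only cause a usable isolate to be rejected. It would not cause an unsuitable one to be kept. Investigating faint growth would therefore be worthwhile only if candidates were scarce.

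Are they likely to be? Six from about forty trays requires a yield of 15%. Legiolert is designed to detect L. pneumophila, and although false positives and overgrown plates occur, most positive trays should contain it. Even if half the trays gave no usable colony and half the remaining isolates were discarded, about ten would go forward. The actual yield from this groundwater is unknown, but a shortfall would be obvious and could be made up from later routine trays.

The more consequential error would be keeping the wrong organism and teaching from it. Control latex exposes nonspecific clumping, reference strains show that the plates and reagents work, and MALDI-MS supplies an identification independent of both screening reactions. A contaminant is very unlikely to pass all of these. The first six may include repeats of one strain or serogroup, but they will still show the required reactions, and no claim about local diversity depends on them.

The rule's plausible mistakes cost only a few replaceable isolates, while resolving them would take additional days of culture and handling of a pathogen. The discard step should be run as written.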